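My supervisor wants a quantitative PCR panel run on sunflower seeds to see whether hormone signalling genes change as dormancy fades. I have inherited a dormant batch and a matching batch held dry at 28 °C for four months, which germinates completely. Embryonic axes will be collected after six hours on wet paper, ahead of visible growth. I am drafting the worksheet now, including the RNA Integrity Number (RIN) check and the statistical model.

Healthy germination tells me little about whether these batches will yield equally intact RNA. Months of dry warmth can lower RIN by around two units, and I should not assume six hours of rehydration will undo it. That size is borrowed from limited evidence in rice, so sunflower needs its own pilot, with both batches extracted together.

My worksheet gets a separate expected RIN for each batch. A steady drop confined to the stored axes will be recorded as an effect of treatment, and values near 6 will stay in. I will suspect my technique if dormant extracts suffer too, scores jump around, or they sink well under 6. Every sample will get the same reverse transcription and short amplicons, which tolerate some fragmentation.

The model needs the most care. If RIN separates the batches, it is confounded with dormancy, and including it could cancel the difference I am seeking. I will add an incubation too cold for germination. Should stored axes keep their low RIN there but show dormant-like expression, degradation is less likely to explain my main result.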